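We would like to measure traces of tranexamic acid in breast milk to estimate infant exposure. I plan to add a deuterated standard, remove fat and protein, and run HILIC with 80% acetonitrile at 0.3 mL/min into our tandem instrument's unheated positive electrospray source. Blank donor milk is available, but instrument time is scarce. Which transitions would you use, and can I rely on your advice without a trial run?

Program 199.3 → 95.1, with 199.3 → 123.2 to confirm, alongside your [M+H]⁺ transition, and reserve one short batch to choose between them. The 199 precursor is the drug's acetonitrile adduct.

You can rely on the reason for including it. With unheated positive electrospray and acetonitrile-rich eluent, the adduct dominates, more strongly at faster flow, and [M+H]⁺ alone misses most of the signal. Quantifying the adduct against an isotope-labeled standard also works in plasma.

You do need to check the balance on your particular instrument, and the accuracy and quantification limit in milk, since performance in plasma doesn't establish those.

First inject a standard through the column in full scan at your intended settings. Look for a co-eluting peak 41 units above m/z 158. If it is minor, stay with 158. If it is substantial, spike donor milk down to the lowest concentration you must report and acquire both precursors in that batch, each against the matching deuterated ion. Commit your samples to whichever gives better signal-to-noise, accuracy and precision.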